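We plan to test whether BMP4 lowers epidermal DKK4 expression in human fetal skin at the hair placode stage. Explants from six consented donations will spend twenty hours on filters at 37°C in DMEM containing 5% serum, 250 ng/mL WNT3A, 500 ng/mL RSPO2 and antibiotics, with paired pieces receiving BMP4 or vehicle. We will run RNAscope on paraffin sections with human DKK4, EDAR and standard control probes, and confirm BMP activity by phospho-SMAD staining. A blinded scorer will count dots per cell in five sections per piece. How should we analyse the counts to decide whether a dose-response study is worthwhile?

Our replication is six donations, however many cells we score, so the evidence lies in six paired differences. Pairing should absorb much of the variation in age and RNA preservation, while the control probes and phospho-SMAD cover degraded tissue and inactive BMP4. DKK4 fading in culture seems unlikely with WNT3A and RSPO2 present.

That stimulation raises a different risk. The expression we measure may owe more to our medium than to the skin's native state. Does that undermine the comparison we actually want? Both pieces from each donor receive the same WNT3A and RSPO2, and DKK4 is a Wnt target, so the vehicle piece should provide a usable baseline whatever uncultured skin expresses. BMP4 is the only treatment that differs. We can go ahead, describing any effect as one on Wnt-stimulated skin.

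We will count across the epidermis regardless of EDAR, because BMP4 might lower that too, and selecting on it could hide the strongest responders. Pooling the five sections gives one value of dots per cell for each piece. We will plot the six log ratios of BMP4 to vehicle with their mean and 95% t interval. A fall of roughly 30% or more, with five donors agreeing in direction and phospho-SMAD raised, justifies the dose-response study. Otherwise, an interval excluding such a fall argues against it, and one including it leaves the question open.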